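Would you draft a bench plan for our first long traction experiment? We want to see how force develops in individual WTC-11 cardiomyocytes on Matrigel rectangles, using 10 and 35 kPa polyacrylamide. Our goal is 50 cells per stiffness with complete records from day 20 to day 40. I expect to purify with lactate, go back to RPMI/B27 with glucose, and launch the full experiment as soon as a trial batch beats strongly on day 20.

Run that trial to day 40, and keep half of it in glucose-free lactate. Cells returned to glucose can be larger and stronger on day 20 but then weaken and drop out sooner, so your proposed check could approve the wrong medium. The cause is unsettled and results differ between labs, which is why you need your own comparison.

1. Starting on day 12, purify for four days in glucose-free lactate medium.
2. On day 16, return half the batch to glucose. Keep the rest in glucose-free RPMI 1640 with glutamine, B27 and sodium DL-lactate. Use 4 mM lactate at passaging and as your initial maintenance concentration.
3. On day 17, replate each half onto both stiffnesses in its current medium. One workable recipe adds 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours, with feeding every two days after their removal.
4. Mark about 100 cells per condition and record those same cells on days 20, 30 and 40, paced at 1 Hz. Don't abandon lactate because its cells start somewhat smaller and weaker on the soft gels.
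5. Report counts, geometric mean force and force relative to day 20. In lactate, cells that remain measurable can gain slightly on 10 kPa and level off on 35 kPa.
6. Score detachment separately from loss of beating, and end with a live/dead stain. Unmeasurable cells aren't necessarily dead.
7. Size the main experiment from your retention. About two thirds can be lost on soft gels even in lactate, so pencil in 150 cells to obtain 50. Stiff gels may need more.

If both media do poorly or most losses are detachments, improve adhesion first, then try a mixed-fuel or fatty acid medium. If glucose is equal or better through day 40, keep your original feeding plan. If lactate better preserves force and measurable cells, confirm it in a second batch and leave out the return to glucose.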